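The yeast two-hybrid test detects protein binding by letting colonies grow on selective medium. For reasons still unclear, some real interactions do this in only a small minority of colonies carrying both plasmids. Pooling makes them look doubtful, so many colonies are scored singly. Having the right components doesn't guarantee a response.

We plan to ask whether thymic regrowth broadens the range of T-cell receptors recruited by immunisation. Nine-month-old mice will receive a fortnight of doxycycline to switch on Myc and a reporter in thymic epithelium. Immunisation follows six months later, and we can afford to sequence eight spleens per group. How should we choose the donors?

We are again sampling a few individuals from a genetically uniform set, where nonresponders can crowd out responders and flatten the average.

- Colonies correspond to induced mice.
- Carrying both plasmids corresponds to expressing the reporter.
- Growth on selective medium corresponds to thymic regrowth.

The match implies no shared mechanism. Roughly a third of mice regrow, on limited evidence, and reporter expression is just as high in the rest. Eight random donors would include only about three responders, so any broadening would be understated.

Induce at least 24 mice, and more for a margin. Unlike colonies, they need scoring by imaging, so calibrate ultrasound volume against thymic cell counts in spare unimmunised animals and set a cutoff. Scan shortly before immunisation, draw eight donors each from the enlarged, unenlarged and control groups, and analyse their repertoires separately.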